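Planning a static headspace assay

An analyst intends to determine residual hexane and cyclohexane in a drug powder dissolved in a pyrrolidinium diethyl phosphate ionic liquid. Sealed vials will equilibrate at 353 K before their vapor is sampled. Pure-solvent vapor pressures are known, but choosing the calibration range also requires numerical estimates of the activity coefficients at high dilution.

Choose the COSMO-RS level by solute family, since extra computation does not reliably reduce bias. For these hydrocarbons, begin with BP-SVP-AM1, pairing that parametrization with AM1 geometries and BP/SVP COSMO single points. Expect it to come nearest, yet run low by perhaps twofold. Standard BP-TZVP understates the vapor concentration further. BP-TZVPD-FINE can exaggerate alkane coefficients roughly tenfold, although it is preferable for alcohols, ketones and ethers. This pattern has not held in every laboratory, so test all three levels against spiked vials before fixing the range.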